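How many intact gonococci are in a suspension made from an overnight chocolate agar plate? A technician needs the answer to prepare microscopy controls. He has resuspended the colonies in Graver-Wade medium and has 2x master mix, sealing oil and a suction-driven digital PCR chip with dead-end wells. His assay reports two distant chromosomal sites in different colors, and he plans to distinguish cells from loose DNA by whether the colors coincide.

**1. What is customary, and why is it risky?**

Sample and reagents are normally combined before loading. Gonococci can burst in that mixture, sending their two sites into separate wells. Rushing only limits the contact time.

**2. What should he do instead?**

He should part-fill the wells with cells in medium, about one per ten wells, add concentrated PCR mix to reach 1x, and immediately add oil.

**3. Why does this help?**

Each cell is enclosed before reagents arrive, so both colors stay together. The margin over very quick premixing is unknown, and running both would measure it.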